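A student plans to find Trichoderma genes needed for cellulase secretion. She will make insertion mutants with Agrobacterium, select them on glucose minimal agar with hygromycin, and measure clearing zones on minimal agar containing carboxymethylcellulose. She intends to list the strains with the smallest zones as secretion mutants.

**Does selection prove that her strains need no supplements?**

No. In at least one fungus, such selection recovers mutants that cannot grow alone on minimal medium. That is reason to check Trichoderma, since weak growth could also shrink a zone.

**How should she check?**

She should raise bacteria-free, single-spore hits and the parent on rich medium, then spot equal numbers of washed spores, well apart, on rich and unsupplemented, antibiotic-free glucose minimal agar.

**Which hits can she clear of auxotrophy?**

She can clear those matching the parent on both plates, and go on to test their secretion.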